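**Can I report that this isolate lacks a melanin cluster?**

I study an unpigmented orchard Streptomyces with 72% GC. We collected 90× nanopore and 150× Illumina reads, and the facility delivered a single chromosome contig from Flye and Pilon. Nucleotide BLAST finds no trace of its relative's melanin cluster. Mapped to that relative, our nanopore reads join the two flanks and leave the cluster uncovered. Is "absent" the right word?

**Best answer**

Look at which assembler made the contig. Yours was Flye, so go ahead and report the cluster as absent.

False absences at extreme GC arise when tools such as Unicycler start from an Illumina graph and inherit its gaps. Labs differ in how much loss they see, so anyone using those tools should check their own strain. Flye builds directly from long reads, which means your chromosome never depended on that graph. Your raw reads also agree with it. Describe the assembly method and cite the reads joining the flanks.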